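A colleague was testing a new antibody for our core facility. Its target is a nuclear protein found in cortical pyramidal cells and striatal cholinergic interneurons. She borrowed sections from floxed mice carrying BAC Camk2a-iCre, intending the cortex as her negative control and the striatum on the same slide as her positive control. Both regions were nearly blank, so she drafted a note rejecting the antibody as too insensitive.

Rejecting it could discard a good antibody, because her positive control probably lacks the target too. This driver recombines in about four fifths of striatal cholinergic interneurons, so efficient deletion can remove 80–90% of the stained nuclei while the cells survive. She should stain Cre-negative littermate sections alongside these, add choline acetyltransferase (ChAT), and count each marker per square millimeter. If ChAT density is similar but nuclear staining largely disappears with Cre, the antibody is reporting a real deletion. The Cre-negative tissue is the proper positive control.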